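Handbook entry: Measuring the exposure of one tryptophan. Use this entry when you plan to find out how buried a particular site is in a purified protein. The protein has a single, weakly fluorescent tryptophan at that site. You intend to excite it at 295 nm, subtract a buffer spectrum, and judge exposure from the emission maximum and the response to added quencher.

Measure a tryptophan-free variant before assigning the spectrum to your residue. The flavin-binding BLUF domain of the light sensor AppA emits substantially near 345 nm under 295 nm excitation with all its tryptophans replaced. If your protein does likewise, buffer subtraction will leave that light in your exposure estimate.

1. Scan buffer, protein and variant at matched concentration, pH and settings, so that intensities are comparable. If the variant adds negligible signal relative to your protein's, analyse normally.
2. Otherwise, repurify the variant, since a contaminant could be responsible. If the signal disappears, purify both proteins that way and compare again.
3. If it stays, follow emission and 295 nm absorbance from about pH 6 to 9, keeping the variant folded. A reversible rise in both suggests ionized tyrosine, so try a lower pH compatible with function and recheck.
4. If background remains, put 7-azatryptophan at the site, excite at 310 nm and detect at 380 nm, where the unlabelled AppA domain gives no band. Confirm that your unlabelled protein is equally silent and your labelled protein is active, then measure exposure with the label.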